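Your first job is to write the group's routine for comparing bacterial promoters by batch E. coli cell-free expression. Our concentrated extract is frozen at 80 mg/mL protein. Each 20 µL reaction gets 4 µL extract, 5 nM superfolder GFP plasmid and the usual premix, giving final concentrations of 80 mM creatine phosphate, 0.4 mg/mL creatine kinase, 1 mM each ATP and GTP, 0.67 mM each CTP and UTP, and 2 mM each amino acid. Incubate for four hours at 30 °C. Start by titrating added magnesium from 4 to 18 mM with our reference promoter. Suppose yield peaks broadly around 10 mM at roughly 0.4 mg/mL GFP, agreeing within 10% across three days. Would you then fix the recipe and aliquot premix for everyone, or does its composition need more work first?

Before fixing it, I'd ask whether the reaction runs short of anything in a way that would distort your comparisons. The extract ends up at 16 mg/mL protein, which is an ordinary working concentration. Your 0.4 mg/mL of GFP is about 15 µM, and at roughly 240 residues per chain that uses about 3.6 mM of amino acids from the 40 mM supplied. Even a residue making up a tenth of the protein would draw only 0.36 mM of its 2 mM. At a typical four ATP equivalents per peptide bond, translation costs about 14 mM against 80 mM creatine phosphate. The extract wastes energy too, but nothing here suggests an undersupplied recipe.

The ribosomes will see free magnesium change as creatine phosphate is consumed and inorganic phosphate accumulates. That could make a narrow optimum fragile, but your titration already includes this drift, and it gives a broad peak well inside the tested range. Small pipetting errors should therefore matter little, as the agreement across three days also suggests. The nucleotide concentrations are conventional, and with a bacterial reference promoter, that yield shows the extract's own RNA polymerase is adequately fed. Further tuning might raise output, but GFP is already easy to measure, and more of it would not make the comparison fairer.

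What the reference cannot tell you is whether a much stronger promoter would make more message than the ribosomes can use, compressing differences at the top. That is only a possibility, and the remedy would be less DNA, with the premix unchanged. When you first run the panel, include the strongest construct and the reference at a lower plasmid concentration to see that their ratio holds.

So yes, I would fix the recipe at 10 mM added magnesium and freeze single-use premix aliquots for everyone. I'm confident the composition needs no more work for this extract batch.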